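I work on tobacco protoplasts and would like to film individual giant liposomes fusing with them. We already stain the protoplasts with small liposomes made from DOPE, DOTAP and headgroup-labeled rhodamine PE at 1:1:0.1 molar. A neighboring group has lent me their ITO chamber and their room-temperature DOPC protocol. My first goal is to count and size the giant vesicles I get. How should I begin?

Begin by holding the chamber at 3 ± 1 °C for the entire three-hour swelling. Keep it that cold while you try progressively higher amplitudes than the borrowed protocol specifies.

Your roughly 5 mol% label encourages DOPE/DOTAP to form nonlamellar structures at room temperature and above. Expect essentially no usable vesicles there, even with plasma-treated slides and more voltage. Cold keeps the whole mixture lamellar, which is the likely, though unproven, reason it helps. An otherwise identical bench run will test this for your label. Afterward, you can count at room temperature.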